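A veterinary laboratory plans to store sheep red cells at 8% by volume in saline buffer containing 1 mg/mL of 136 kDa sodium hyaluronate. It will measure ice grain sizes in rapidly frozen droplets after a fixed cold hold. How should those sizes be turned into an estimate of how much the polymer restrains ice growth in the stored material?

Let the grain size in buffer be G. Adding polymer multiplies it by a factor a, and adding cells multiplies it by c. Adding both gives G × a × c × k, where k represents whatever the two do only in combination.

Dividing the polymer reading by the buffer reading returns a. The stored material contains cells, however, so the polymer's effect there is:

(polymer plus cells) / (cells in buffer) = a × k.

The ordinary ratio answers the question only when k equals 1, and for this mixture it does not. Both a and c are near 1, while the combination gives grains about 0.6 times the buffer size. Nearly all the effect lies in the term that a cell-free test cannot see.

Hence measure all four mixtures at the storage dose and density, with three or more independent replicates, and calculate both ratios. Their disagreement reveals a dependence on cells without explaining it. Accept ratios near 1 only if a known inhibitor lowers both. When the ratio with cells alone falls clearly below 1, retain inhibition as a candidate mechanism and keep cells in subsequent assays.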